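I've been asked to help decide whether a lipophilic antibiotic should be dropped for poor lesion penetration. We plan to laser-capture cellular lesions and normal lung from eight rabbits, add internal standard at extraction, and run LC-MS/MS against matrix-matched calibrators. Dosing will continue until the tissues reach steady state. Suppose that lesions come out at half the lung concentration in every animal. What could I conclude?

People will ask whether the drug had time to get in, but steady state answers that.

What bothers me is how late my quality control begins. Anything that disappears before the standard arrives, or never dissolves, goes uncounted, and two different materials needn't lose the same share. Repeating the procedure just repeats the bias.

In my case the unmonitored stretch covers sectioning, dissection and release from tissue. Lesions can yield a much smaller fraction of their drug than lung does, probably because of breakdown or poor extraction, though I can't assume that for our compound. A ratio of 0.5 could be true, or it could be a ratio of 2 with fourfold worse recovery. We might discard a drug that actually concentrates at its target.

So I could say only that it reaches both regions, with their order unresolved. To rank them, I need ordinary homogenates of lung and cleanly trimmed lesions from those same eight rabbits. I'll take the geometric mean of the microdissected-to-homogenate ratios for each tissue, divide its microdissected values by that factor, and carry both confidence intervals into the ratio before recommending anything.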